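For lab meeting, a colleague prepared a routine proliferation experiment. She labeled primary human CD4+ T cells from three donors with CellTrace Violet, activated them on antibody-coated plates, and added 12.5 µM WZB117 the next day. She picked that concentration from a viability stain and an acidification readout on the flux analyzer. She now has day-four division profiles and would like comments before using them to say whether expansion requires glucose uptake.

The dose was chosen without looking at the oxygen channel. In activated human CD4+ cells, WZB117 can reduce oxygen consumption (OCR) from 1 µM upward, although glucose-driven acidification (ECAR) disappears only at about 100 µM. Her dose lies between those values, so fewer divisions could reflect either pathway. Viability staining cannot distinguish them.

She should repeat the dose selection with both channels. After a baseline in glutamine-containing, glucose-free medium, separate wells receive vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug. The next 25 minutes matter most, because there is no glucose to exclude and any OCR loss is probably off-target. Glucose then goes in at 1 g/L, followed by 2-deoxyglucose at 4.5 g/L to show that the ECAR rise is glycolytic. Comparisons must be time-matched because glucose suppresses OCR through the Crabtree effect.

Her slide should plot two quantities against dose. Glycolytic inhibition is 1 − (ECAR rise with drug/ECAR rise with vehicle). Retained respiration is OCR immediately before glucose as a fraction of baseline, divided by the vehicle's fraction.

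A defensible dose inhibits glycolysis strongly and leaves respiration and viability within vehicle scatter across her donors. It must also pass after three days in her culture medium, since serum and glucose can alter potency and long exposure may be toxic even to resting cells.

WZB117 is unlikely to meet that standard. If it fails, she should report it as an inhibitor of both pathways and test proliferation using glucose depletion with add-back, or galactose substitution. Switching drugs means screening again. A respiratory inhibitor adjusted to give the same OCR loss would show whether that loss is enough to slow division.

Other groups' experience is mixed, the thresholds apply to short serum-free assays, and a direct mitochondrial target is unproven. Her conclusion should rest on the drop she measures herself.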